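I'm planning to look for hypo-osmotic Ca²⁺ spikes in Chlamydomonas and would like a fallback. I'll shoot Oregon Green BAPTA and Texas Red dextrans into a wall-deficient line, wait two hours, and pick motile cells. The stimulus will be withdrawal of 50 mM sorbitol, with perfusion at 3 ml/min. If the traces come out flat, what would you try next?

Most people would blame damage from bombardment, but choosing motile cells after two hours of recovery makes that unlikely.

I'd look at the assumption that a cell with less mechanical support will report a mechanical stress at least as well. A support can also be part of the sensing apparatus, and mutants without it may have a different physiology altogether.

Neither explanation is established for the Chlamydomonas wall. On the modest evidence available, though, deficient lines fail to spike under hypo-osmotic shock, even though they outdo walled cells in responding to salt. You could spend weeks improving the loading of cells that have no signal to show.

Move to a walled wild type, and change the stimulus at the same time, because removing 50 mM sorbitol is insufficient. Go quickly from buffer to deionized water plus 50 µM CaCl₂. Set detection at 3% above the baseline green/red ratio, sustained for two frames, and check it against unstimulated recordings. Upwards of half the cells should respond, with around four brief spikes in the first minute. To find out whether the dye works in your original line, give it 120 mM NaCl, which should produce a spike.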